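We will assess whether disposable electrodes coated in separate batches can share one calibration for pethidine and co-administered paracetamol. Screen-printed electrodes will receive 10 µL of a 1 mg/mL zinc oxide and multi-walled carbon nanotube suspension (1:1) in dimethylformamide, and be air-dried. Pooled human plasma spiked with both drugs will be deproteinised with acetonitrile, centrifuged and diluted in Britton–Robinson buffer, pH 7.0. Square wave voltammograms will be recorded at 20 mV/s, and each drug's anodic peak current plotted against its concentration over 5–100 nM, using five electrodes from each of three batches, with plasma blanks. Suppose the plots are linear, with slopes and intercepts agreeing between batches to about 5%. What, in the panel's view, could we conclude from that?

Following the drugs from the spike onwards, acetonitrile should release most protein-bound drug, although some may stay in the pellet, and dilution then lowers both concentrations. Any such loss is common to all three batches, so it affects absolute recovery without creating or hiding agreement between them. Just state whether 5–100 nM refers to the plasma or the cell.

The supernatant also carries urate, which oxidises near paracetamol, and tyrosine and tryptophan, which may oxidise near pethidine. Even after dilution these can far exceed your drug concentrations. A constant background cannot create a slope against added drug, but it could inflate the intercept until a 5% difference was worth tens of nanomolar. However, overlap that large would probably also swamp your increments with electrode-to-electrode scatter, which is hard to square with linear plots and closely matching slopes. Your blanks will show its size directly.

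At the electrode, each drop delivers 10 µg of solids, and settling, uneven drying or attack on the ink by dimethylformamide could change the active area. That variation is exactly what your comparison tests, and the result would show it to be small between these batches.

You could reasonably conclude that the three batches can share one calibration for each drug over 5–100 nM in this plasma preparation, with a batch contribution to sensitivity error of about 5%. To express that in practical terms, read each batch's standards against the line from the other two and report the error, particularly at 5 nM, where intercept differences matter most. Use with patient samples would be a separate validation, because individual plasmas differ in background and paracetamol is usually present in large excess over pethidine, but that does not weaken your conclusion about the batches.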